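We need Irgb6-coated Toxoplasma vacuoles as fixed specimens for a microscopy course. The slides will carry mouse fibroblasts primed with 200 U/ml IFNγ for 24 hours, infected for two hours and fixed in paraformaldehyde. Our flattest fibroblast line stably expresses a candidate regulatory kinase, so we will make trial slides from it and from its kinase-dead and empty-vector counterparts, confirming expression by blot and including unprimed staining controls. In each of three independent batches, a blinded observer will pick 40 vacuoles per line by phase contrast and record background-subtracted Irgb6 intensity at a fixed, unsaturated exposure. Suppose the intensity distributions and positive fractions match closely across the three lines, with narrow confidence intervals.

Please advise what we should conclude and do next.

The practical question is whether the kinase makes your flattest line a worse source of coated vacuoles, and the trial indicates that it does not. With 120 vacuoles per line, a positive fraction near one half would be known to within roughly nine percentage points, given consistent batches. A difference hidden within that margin would change a student's tally by only a couple of vacuoles in twenty.

The usual ways of getting a false match are well covered. Picking vacuoles blind by phase contrast avoids selecting only bright rings, and the unsaturated exposure prevents different intensities from being clipped to one value. The blot guards against lost expression, while the unprimed controls would expose staining unrelated to IFNγ induction. A virulent parasite strain could suppress coating in all three lines alike, but that would already be obvious from the positive fractions you recorded.

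The kinase might still matter at weaker priming or earlier times, since 200 U/ml for a day and two hours of infection could bring loading near its plateau. Endogenous kinase might also be sufficient, so that extra copies add nothing. These possibilities limit any general claim about Irgb6 regulation, but they have no bearing on specimens made under exactly the conditions you tested.

Conclude that expressing the kinase makes no appreciable difference to coating in this preparation, and make the course slides from the flattest line with the priming, infection and fixation unchanged.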